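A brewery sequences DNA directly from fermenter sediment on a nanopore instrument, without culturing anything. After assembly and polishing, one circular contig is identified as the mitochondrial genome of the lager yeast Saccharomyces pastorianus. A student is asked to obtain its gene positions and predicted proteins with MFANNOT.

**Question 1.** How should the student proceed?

**Answer.** Find the genes with code 4 (`-g 4`), then join their exons and translate separately with code 3.

**Question 2.** Why not use code 3, the yeast code, throughout?

**Answer.** MFANNOT would accept AUA as a start, although it is not a demonstrated initiator here. AT-rich flanks contain many, so numerous genes would gain false 5′ extensions without any telltale internal stops.

**Question 3.** Why not keep the code 4 proteins?

**Answer.** Saccharomyces reads CUN as threonine and AUA as methionine. Code 4 would substitute leucine and isoleucine, respectively.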